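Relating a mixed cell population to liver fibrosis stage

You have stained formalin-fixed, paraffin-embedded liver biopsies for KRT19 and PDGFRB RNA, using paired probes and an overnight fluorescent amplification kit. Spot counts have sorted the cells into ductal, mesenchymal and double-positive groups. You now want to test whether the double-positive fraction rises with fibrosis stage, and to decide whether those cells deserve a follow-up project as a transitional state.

Possible problem: The staining itself can create double positives. With the standard 60 nM of each hairpin, overnight HCR may deposit nonspecific spots, probably from excess hairpins lodging in tissue or polymerizing spontaneously. A few such spots can give a cell a second identity. If scarred tissue collects more of them, they could also mimic a trend with stage.

Diagnosis: Process neighboring sections at 6, 20 and 60 nM, each with a matching section lacking probes, for both mild and advanced disease. Also prepare a section lacking hairpins. Signal there is autofluorescence, while additional signal in the no-probe sections is nonspecific amplification.

Remedy: Restain at the lowest concentration that still detects known positives, such as bile duct cells, with 6 nM as your first candidate. Retain the long incubation, since a short one leaves real spots faint against liver autofluorescence.

1. Work out volumes from C₁V₁ = C₂V₂. Five slides at 6 nM take 1 µL from each of four 3 µM hairpin stocks and 496 µL of amplification buffer.
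2. Heat the hairpins individually for 90 seconds at 95 °C. Let them cool for half an hour at room temperature, away from light, while the hybridized sections soak in buffer.
3. Combine, coverslip each slide with 100 µL, and keep dark at room temperature for 12 to 16 hours.
4. Wash four times in 5× SSC plus 0.1% Tween 20 (5, 15, 15 and 5 minutes), then counterstain nuclei, quench and mount.
5. Drop cells that fluoresce in a dye-free channel. Recount within enlarged nuclear masks and reset cutoffs at each marker's upper tail.
6. Inspect the called cells for plausible shape, and confirm that markers known to be mutually exclusive rarely coincide. Only then test the association with stage.

Limits: The preference for 6 nM derives from a single laboratory, with no measured effect size, so your controls must establish its value in liver. The resulting counts are not validated as absolute transcript numbers.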